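To gauge how much broken DNA has been trimmed to single strands, yeast researchers stain meiotic nuclei for RPA, a protein that binds those strands. Unexplained RPA clumps also appear, even where trimming is impossible, so total brightness should give too high an estimate.

To gauge production of non-infectious virus-like particles, cell biologists spin down culture fluid and measure the structural protein Gag. A mutant making no recognisable particles can still score well, probably because Gag stuck to shed membrane comes down too. In each case, two sources feed a reading attributed to one.

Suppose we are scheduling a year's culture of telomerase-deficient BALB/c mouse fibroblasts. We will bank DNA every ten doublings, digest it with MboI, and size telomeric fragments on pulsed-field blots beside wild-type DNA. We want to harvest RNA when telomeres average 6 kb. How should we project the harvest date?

The date depends on a length that also has two sources.

| Reading | Wanted | Also included |
|---|---|---|
| Nuclear brightness | RPA on trimmed DNA | Clumps |
| Pelleted Gag | Particles | Probably membrane debris |
| Fragment length | Telomeric repeats | Subtelomere up to the first cut |

Projecting raw lengths down to 6 kb will put the harvest too late, perhaps after growth has stopped. How late cannot be deduced from the analogy. C57BL/6 DNA cut with HinfI retains about 10 kb of subtelomere, so it can run level with human DNA despite much shorter tracts. With another strain and enzyme, suspect a substantial offset and measure it.

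Clumps and debris can be looked for under a microscope, whereas this addition is estimated from a series. Once your samples span a wide range, run equal amounts of digested DNA together. Fit mean fragment length against total telomeric signal, extrapolate to zero signal, and check the intercept on a second gel. Subtract it from every mean, and book the harvest for when the corrected trend reaches 6 kb.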